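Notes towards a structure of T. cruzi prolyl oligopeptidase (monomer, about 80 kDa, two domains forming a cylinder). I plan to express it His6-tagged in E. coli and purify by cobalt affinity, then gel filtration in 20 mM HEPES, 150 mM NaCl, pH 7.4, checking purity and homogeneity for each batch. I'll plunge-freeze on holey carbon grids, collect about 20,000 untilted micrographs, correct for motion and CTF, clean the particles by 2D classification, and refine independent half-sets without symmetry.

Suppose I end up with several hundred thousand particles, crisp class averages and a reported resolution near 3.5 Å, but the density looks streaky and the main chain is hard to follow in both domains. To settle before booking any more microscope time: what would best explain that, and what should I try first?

The best explanation is preferred orientation. I should first confirm it in the existing data, then screen grids with a little detergent before committing to another long collection.

A protein in thin ice meets the air-water interface many times before freezing and often sticks by one face. Untilted images then supply the same few views, leaving parts of Fourier space poorly sampled and smearing the map along the favoured viewing direction. Abundant views give crisp classes, and both half-sets share the gap, so they can agree to 3.5 Å overall while resolution in one direction is far worse.

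Could the domains simply be moving? Prolyl oligopeptidases do open and close, but that would usually leave one domain clear and the other blurred. Streaks through both point to missing views.

I'll inspect the angular distribution and calculate a directional FSC, expecting clustered angles and one weak direction. Repicking with less selective settings and keeping rare classes may recover some views, but more untilted images from the same grids would mostly repeat what I have.

For new grids, I'll try CHAPSO or fluorinated octyl maltoside, raising the protein concentration because detergent usually reduces the number of particles in the holes. A small dataset will show whether the views broaden. If they don't, I'll collect at roughly 30 to 40° tilt with local CTF estimation, accepting some loss of contrast in this small particle.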